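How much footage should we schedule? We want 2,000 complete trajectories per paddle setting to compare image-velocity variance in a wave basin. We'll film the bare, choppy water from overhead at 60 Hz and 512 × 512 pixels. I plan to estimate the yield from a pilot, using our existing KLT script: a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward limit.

That yield depends on a script that treats patches as durable and recognisable, while your scene consists of recurring forms that alter from moment to moment. Such patches seldom track back exactly to their origins. They can also be assigned large, fictitious displacements, probably because a similar form elsewhere wins the match.

In your basin, the quarter-pixel limit can reject most trajectories, so the pilot would tell you to book too much time. Loosening it alone would admit more false jumps between wavelets, inflating the variances you want to compare. Extra footage won't remove that bias.

Settle the tracking before the schedule. Increase the window to 129 × 129, drop to a single pyramid level, and set the limit to about 8 pixels. Seed minimum-eigenvalue features in the middle of each interval and follow them 32 frames each way, repeating on many seed frames. As these values come from informal tuning, check overlays and velocity spikes at widths of 31, 65 and 129, and accept a reduction only if jumps remain as uncommon.

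Then count complete tracks per minute at each paddle setting, and divide 2,000 by that rate. Treat the answer as a minimum and spread it over separate runs, because overlapping windows don't give independent measurements. Time the pilot with the large window too, since it will take longer to process.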